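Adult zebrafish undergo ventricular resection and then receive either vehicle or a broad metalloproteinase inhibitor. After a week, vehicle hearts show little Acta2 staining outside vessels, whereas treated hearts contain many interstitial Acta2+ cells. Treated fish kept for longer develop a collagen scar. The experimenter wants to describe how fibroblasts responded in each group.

**1. Does sparse staining mean that fibroblasts stayed quiet in vehicle hearts?**

No. After resection, zebrafish fibroblasts become more numerous and switch on postnb and fn1a/b without detectably raising acta2. Assess activation from their abundance and their expression of postnb and fn1a/b.

**2. Can the additional cells in treated hearts be called "myofibroblast-like"?**

No. Such cells lack a col1a2 fibroblast reporter, so that name could misassign essentially the whole increase. A later scar cannot identify them. Write "more interstitial Acta2+ cells of undetermined identity", and explain that this does not demonstrate fibroblast activation.

**3. How can the experimenter find out how much of the signal belongs to fibroblasts?**

Stain col1a2 reporter hearts for Acta2, nuclei and an endothelial marker, since endocardium also transcribes col1a2. Include uninjured hearts and both groups at days three and seven. Score about 650 cells per heart, omitting vessel-associated Acta2+ cells, and divide Acta2+ reporter-positive cells by all Acta2+ cells scored. Expect nearly zero. The evidence covers only one reporter, one inhibitor and the first week, so confirm with a second fibroblast marker.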